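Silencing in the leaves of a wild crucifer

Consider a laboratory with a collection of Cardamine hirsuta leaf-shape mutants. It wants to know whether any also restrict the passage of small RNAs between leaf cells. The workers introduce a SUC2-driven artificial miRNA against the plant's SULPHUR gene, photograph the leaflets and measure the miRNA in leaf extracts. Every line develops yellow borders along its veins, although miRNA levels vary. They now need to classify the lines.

Yellow vein borders do not establish normal local movement. RNA from companion cells enters sieve elements, mostly through primary plasmodesmata, and unloads in young leaves. This supply can hide a defect in secondary plasmodesmata, which form across existing walls.

The most useful change is to move the source to the epidermis with the ATML1 promoter. Epidermis and mesophyll are separate lineages joined by secondary plasmodesmata, and only the mesophyll is rich in chlorophyll. Bleaching then requires a crossing. Support for this design is limited and comes from Arabidopsis, so confirm epidermal expression in Cardamine before proceeding.

First, compare several single-locus lines and choose one that is clearly bleached but fertile. Validate it with tagged P19, a protein that binds small RNA duplexes, expressed from a mesophyll promoter such as CA1. Functional P19 should restore some green, while a binding-defective version should have no effect.

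Next, cross the reporter into each mutant and divide chlorotic area by total rosette area. Look for blades that are partly greener than the parent's. Fully green plants are unlikely, as severe channel defects tend to be lethal.

Do not reject a line merely for having less miRNA. Calculate mesophyll abundance divided by epidermal abundance, and compare it with the parent and, ideally, a hemizygous reporter. A shortage alone should change the ratio little, whereas impaired movement lowers it.

Then confirm that silencing still functions. AGO1 loading must be unchanged, and target mRNA should ideally stay at parental levels in the epidermis while rising in whole leaves. To show reduced arrival, immunoprecipitate mesophyll P19 and look for less artificial miRNA relative to miR159.

Finally, follow carboxyfluorescein from the upper to the lower leaf surface and count plasmodesmata between layers. These tests reveal whether general connectivity is affected. A defect may be confined to one interface, so normal movement in roots or grafts does not overturn it.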